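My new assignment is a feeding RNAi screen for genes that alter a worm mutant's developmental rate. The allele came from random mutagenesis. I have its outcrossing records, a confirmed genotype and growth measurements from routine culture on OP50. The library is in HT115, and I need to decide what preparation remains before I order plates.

The natural move is to outcross a little more, repeat the PCR and start screening. But a second mutation 5 cM away survives six selected meioses about three times in four, and I might never see it on OP50. The background copper-importer mutation in RB2355 is almost harmless on that food, yet roughly doubles development time on HT115 with no knockdown at all.

So I need several homozygous outcrossed lines, wild type and an independent allele, preferably a CRISPR deletion in our own background. I will time each from egg to mid-L4 on pure empty-vector HT115, with siblings on OP50, allowing at least five days. Everything must start from bleached eggs, because a lawn with just 1% OP50 can make an affected line look better.

If my lines lag while a comparable independent null grows normally, I will suspect their background and consider switching alleles. If both alleles lag and the intended gene rescues them, the delay belongs in my baseline. The scoring time can wait until I know.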